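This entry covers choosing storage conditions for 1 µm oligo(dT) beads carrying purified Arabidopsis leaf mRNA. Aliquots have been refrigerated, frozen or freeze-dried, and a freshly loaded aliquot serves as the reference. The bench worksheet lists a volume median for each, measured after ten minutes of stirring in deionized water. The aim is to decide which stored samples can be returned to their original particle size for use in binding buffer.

A quick comparison would confuse storage effects with clumping during measurement. Even fresh loaded beads can reach about 3–6 µm within minutes in stirred water.

1. Prepare every aliquot, including the reference, in Tris with 0.5 M LiCl and 1% SDS. Despite its salt content, this buffer keeps dispersed beads near 1.1 µm.
2. Match bead concentrations, starting with the highest you use, because crowding speeds agglomeration.
3. Record size before sonication. Storage itself creates clusters, even in this buffer, and drying tends to create the largest.
4. Probe-sonicate, since stirring is insufficient. Start with one minute at about 50 kW/m³ in 0.4 L or, for freeze-dried material, ten seconds at about 1,350 kW/m³ in 15 mL.
5. Read size at once, then at five-minute intervals with stirring, and inspect by microscopy. A stable value matching the dispersed fresh reference shows that recovery lasts.
6. Assay binding capacity and RNA integrity before adopting a condition. Capacity after drying or strong sonication is not established, and restored size does not show that the RNA is intact.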